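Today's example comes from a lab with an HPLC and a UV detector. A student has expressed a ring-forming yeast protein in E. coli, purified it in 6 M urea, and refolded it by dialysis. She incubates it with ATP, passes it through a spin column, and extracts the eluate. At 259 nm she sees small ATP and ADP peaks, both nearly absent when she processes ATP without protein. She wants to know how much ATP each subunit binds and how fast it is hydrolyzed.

Before she integrates anything, she needs to extract protein that never received ATP. Nucleotides from the host can survive urea and dialysis, and a tube without protein cannot reveal them. She could be counting bacterial ATP as binding and bacterial ADP as product. Evidence on how often this happens is thin, and the amounts may be mere traces, but her peaks are small too. She should check every preparation.

First, she extracts some freshly purified protein. Then she sets up four incubations in replicate: protein with ATP, the same batch without ATP, ATP alone, and buffer alone. From each she saves unseparated aliquots at the start and at intervals. She desalts the remainders identically and measures the recovered protein.

Next, she extracts everything with 80% methanol, checks recovery with spiked samples, and runs a gradient that resolves ATP from ADP. Solvent blanks go ahead of the ATP-free samples to exclude injector carryover. Her standards belong in a matrix verified to be nucleotide-free, since protein extract would bury the background in the intercept.

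Now for the arithmetic, in moles, for each nucleotide. Total occupancy is protein with ATP minus ATP alone, divided by recovered monomer. Baseline occupancy is protein without ATP minus buffer, divided by that sample's own monomer. Net gain is total minus baseline. She reports all three and claims binding only if the gain exceeds replicate uncertainty. A negligible baseline needs no correction. A large one calls for labeled ATP and a suitable detector, because UV cannot see one ATP replace another. Losses on the column make these occupancies lower bounds, and fast dissociation requires an equilibrium method.

Finally, she takes ADP formation rates from the unseparated aliquots, subtracts the ATP-only and protein-only rates from the complete reaction, and divides by monomer concentration. She checks that turnover by phosphate release, a mock purification, and active-site mutants, each with its own baseline. Mutants may retain activity, so they cannot serve as blanks.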